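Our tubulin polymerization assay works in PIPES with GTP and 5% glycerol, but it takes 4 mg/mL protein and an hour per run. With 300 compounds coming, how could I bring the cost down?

I'd move to a DAPI fluorescence readout in low-volume 384-well plates and raise the glycerol so that less tubulin is needed. Start with 2 mg/mL in 80 mM PIPES pH 6.9, 2 mM MgCl2, 0.5 mM EGTA, 1 mM GTP, 15% glycerol and about 6 µM DAPI. Read at 37 °C with excitation at 360 nm and emission at 450 nm. A 15 µL well uses 30 µg, so 300 compounds in duplicate take about 25 mg, including controls and dead volume, and two plates.

Screen at 10 µM with DMSO at 1% or less, and save dose responses for hits. Pilot it with vehicle, nocodazole and paclitaxel, aiming for a Z' above 0.5. Plate the compounds first, then add cold, freshly clarified tubulin quickly so that the wells start together. Confirm hits by turbidity, since fluorescent or quenching compounds can mislead.

If you only have absorbance, try half-area plates with 0.8 to 1 M sodium glutamate at pH 6.6, which supports assembly near 1 mg/mL, although potencies may shift. If you're after stabilizers, keep the glycerol low and use 1 to 2 mg/mL, because a barely polymerizing control gives the best window.

Buy one bulk lot and freeze single-use aliquots, as refreezing costs activity.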